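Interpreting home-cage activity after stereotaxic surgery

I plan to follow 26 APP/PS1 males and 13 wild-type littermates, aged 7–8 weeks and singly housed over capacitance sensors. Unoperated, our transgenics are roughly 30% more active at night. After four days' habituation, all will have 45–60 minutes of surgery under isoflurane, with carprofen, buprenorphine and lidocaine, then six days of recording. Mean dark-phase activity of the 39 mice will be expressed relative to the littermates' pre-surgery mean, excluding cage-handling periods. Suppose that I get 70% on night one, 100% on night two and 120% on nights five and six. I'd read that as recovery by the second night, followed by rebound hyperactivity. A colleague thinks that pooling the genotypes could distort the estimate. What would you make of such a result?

I want to work out what these mice would score if surgery did nothing at all. Expressing activity as a percentage of a control baseline suits a uniform group of animals, because it silently assumes that the operated mice started at the same level as the reference mice. Only then does 100% mean recovered. This cohort lacks that property, since two thirds of it are transgenics running at about 130%, while the denominator comes from wild-type littermates alone.

The expected pooled baseline is therefore (26 × 130 + 13 × 100) / 39, which is 120%. That offset is as large as the entire proposed rebound. Dividing through by it, I get about 58% of the cohort's own baseline on night one, 83% on night two and 100% on nights five and six. For 100% to represent recovery, the genotype difference would have to be essentially absent in this cohort, which the pre-surgery recordings can readily show.

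I also wonder about the drugs, because buprenorphine can increase locomotion in mice, and anaesthesia can disturb the daily rhythm. Those effects could colour the first night or two, so I wouldn't equate early activity with comfort. With ordinary perioperative dosing, though, they should be gone by night five, and there is no late excess left for them to explain.

So I think your colleague is right, and the distortion changes both conclusions. I would read the result as a drop of roughly 42% on night one, a remaining deficit of roughly 17% on night two, and a return to baseline by nights five and six, with no evidence of rebound. Nights three and four would show when recovery actually occurred. I would express each mouse relative to its own settled pre-surgery nights and plot the genotypes separately, since the pooled mean could also hide different recovery rates.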